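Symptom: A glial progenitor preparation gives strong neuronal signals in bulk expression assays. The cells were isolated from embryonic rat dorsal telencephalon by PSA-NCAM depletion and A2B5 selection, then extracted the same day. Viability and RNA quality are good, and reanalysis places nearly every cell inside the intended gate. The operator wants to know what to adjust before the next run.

Most people first tighten the gate or repeat the column. Neither helps, because young postmitotic neurons in this tissue have the very surface phenotype being collected. Even at E15, they outnumber progenitors by between three and four to one. Confirm the cause by staining freshly sorted cells for βIII-tubulin.

To correct it, separate the cells by survival and attachment. Keep the sorted fraction for about a week at 37°C on fibronectin/laminin, feeding with DMEM/F12 containing N2-type supplements and 10 ng/mL bFGF. Passage twice and throw away whatever fails to attach. Neurons die or are left behind while progenitors multiply. Leave out serum, which drives astrocyte differentiation, and do not swap bFGF for PDGF-AA, which favors the neurons.

Before extraction, score 300 cells in a spare well. None should stain for βIII-tubulin; otherwise, consider passaging again. This check matters because the remedy has had little independent testing. Harvest all replicates on the same schedule, and report that they were expanded in vitro, since expression may have shifted.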